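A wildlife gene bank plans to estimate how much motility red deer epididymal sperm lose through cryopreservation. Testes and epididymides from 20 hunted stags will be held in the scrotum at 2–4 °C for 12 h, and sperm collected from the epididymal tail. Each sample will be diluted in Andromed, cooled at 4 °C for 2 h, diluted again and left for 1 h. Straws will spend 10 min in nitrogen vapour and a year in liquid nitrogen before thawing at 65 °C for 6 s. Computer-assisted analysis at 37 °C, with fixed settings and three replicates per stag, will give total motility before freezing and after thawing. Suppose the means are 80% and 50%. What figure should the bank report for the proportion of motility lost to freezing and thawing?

Computer-assisted analysis counts sperm heads and reports the fraction moving faster than a set threshold. The comparison therefore depends on whether anything besides cryopreservation changes that fraction between readings. If freezing and thawing did no harm, both would be near 80%, since the same samples are measured at the same temperature with the same settings.

The 12 h of refrigeration could weaken the sperm, lowering the baseline or leaving them more vulnerable to freezing. However, sperm in the epididymal tail are quiescent and well protected, and in cooled organs they generally retain motility for a day or more. An initial 80% leaves little room for serious damage. Any reduction already present is included in the baseline, so only hidden sensitisation could inflate the loss. To explain much of a 30-point fall, it would have to be severe while leaving initial motility almost untouched, which is unlikely after so short a hold. Such a delay is also a normal part of banking material from hunted animals.

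Counting errors could also shift the readings, because debris scored as immotile sperm lowers the percentage and drifting dead cells raise it. Andromed contains no egg yolk and gives a relatively clear background, and much the same tissue debris is present before and after freezing. Any residual error should be small beside the observed difference.

The bank should report that cryopreservation removed 37.5% of the initial total motility, calculated as (80 − 50)/80. This is an absolute fall of 30 percentage points, with 62.5% of the initial motility retained. The figure applies to this protocol and to sperm collected after 12 h of refrigeration, and it includes the cooling and equilibration steps if the baseline is read before them.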